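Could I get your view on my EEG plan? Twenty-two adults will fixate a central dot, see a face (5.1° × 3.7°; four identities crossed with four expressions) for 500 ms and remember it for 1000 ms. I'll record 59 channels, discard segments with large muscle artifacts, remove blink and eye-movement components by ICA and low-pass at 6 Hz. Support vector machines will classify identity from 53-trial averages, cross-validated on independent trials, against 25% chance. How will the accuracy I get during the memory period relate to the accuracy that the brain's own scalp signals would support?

My first expectation is that your accuracy will reflect the identity information in the brain's slow scalp signals. Testing on independent trials prevents the classifier from succeeding by memorising noise, and crossing identity with expression keeps expression from standing in for identity.

What could undo that is gaze. If people consistently looked somewhere different for each face and held that position through the delay, the resulting voltage would pass a 6 Hz filter and survive averaging. To inflate accuracy appreciably, though, it would have to differ between identities and still rival the neural differences after correction.

How large could it be here? The faces are small and central, with their features in nearly the same places, and people are fixating a dot. A shared tendency to glance at the eyes tells the classifier nothing about identity. I'd expect identity-specific differences in average gaze of roughly a tenth of a degree, giving one or two microvolts beside the eyes and much less over most of the scalp. ICA should remove most of that, leaving perhaps a tenth of a microvolt or so, against very roughly a microvolt of noise in a 53-trial average. That gives the classifier little to work with.

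So the first reading holds. Your memory-period accuracy should be close to what the brain's own signals below 6 Hz support with this classifier and averaging, and performance reliably above 25% can reasonably be read as neural information about identity.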